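A hasty reader of a DNA footprinting gel can misnumber the bases. Chemicals meant to cut at guanine and adenine also cut at aminoallyl-dU, a thymine substitute, by an unknown mechanism, and the extra bands pass for ordinary ones. The general pattern is that a procedure makes one molecule produce another's signal.

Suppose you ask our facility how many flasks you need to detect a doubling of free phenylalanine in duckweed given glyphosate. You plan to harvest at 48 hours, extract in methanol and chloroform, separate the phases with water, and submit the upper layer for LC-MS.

Your treatment may enrich a fragile molecule that handling can alter, and replication cannot average away signal made that way. Here the unexpected contributor is arogenate, which glyphosate can raise, and the extra band is extra phenylalanine. This chemistry is known: mild acidity converts about half the arogenate during a water separation. We would therefore suspect a false rise in treated duckweed.

Run a pilot first. Divide treated and control extracts, processing one portion as planned. Per 175 µL of the other, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase and redissolve in 80% methanol with 1 mM NaOH. Request zwitterionic HILIC separation, since arogenate also gives phenylalanine ions in the spectrometer. Higher phenylalanine and lower arogenate with water would indicate conversion. Calculate your flask numbers from the alkaline results.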